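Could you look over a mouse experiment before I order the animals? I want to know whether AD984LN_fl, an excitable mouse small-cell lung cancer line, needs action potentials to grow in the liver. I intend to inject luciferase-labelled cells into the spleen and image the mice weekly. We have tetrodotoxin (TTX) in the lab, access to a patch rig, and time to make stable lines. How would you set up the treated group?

Most people would first give the cells TTX for a day, wash them and inject them, since TTX is too toxic to give to the mice. With your line, that increases liver tumour burden. The blocker is gone while the tumours grow, so the result cannot tell you whether they need to fire.

I would use an inhibitor that you can keep giving.

1. Express the inhibitory channel PSAM4-GlyR alongside luciferase, and retain luciferase-only cells as controls.
2. Verify on your rig that the ligand, uPSEM817 tartrate, silences the channel-bearing cells.
3. Set up four groups, with each cell type receiving either ligand or vehicle.
4. From day 3 after injection, give 0.3 mg/kg intraperitoneally, five days a week, throughout the imaging period.

This regimen can slow liver tumour growth and extend survival. It leaves seeding and two days each week undosed, so it does not test seeding or guarantee complete silence. Order animals for the four groups, and conclude that firing supports growth if the ligand slows only the channel-bearing tumours.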